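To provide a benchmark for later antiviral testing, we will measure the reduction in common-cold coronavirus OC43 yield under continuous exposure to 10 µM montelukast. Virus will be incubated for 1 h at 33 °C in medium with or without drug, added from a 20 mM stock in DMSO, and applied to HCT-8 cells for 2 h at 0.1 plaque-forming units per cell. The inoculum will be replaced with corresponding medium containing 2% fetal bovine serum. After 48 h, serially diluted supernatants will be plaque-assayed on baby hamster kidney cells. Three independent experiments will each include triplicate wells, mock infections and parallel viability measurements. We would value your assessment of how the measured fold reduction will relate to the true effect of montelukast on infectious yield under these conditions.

Let's start with what differs between the two arms. Going from 20 mM to 10 µM is a 2,000-fold dilution, so the treated arm gets 0.05% DMSO, about 7 mM, which the untreated arm apparently lacks. Could that damage the envelope or slow the cells? Effects on cultured cells generally become appreciable at roughly 0.5 to 1%, and direct damage to enveloped virions takes considerably more. We are at least tenfold below that range, so any solvent effect should be lost within ordinary plaque assay variation. Matching the DMSO is easy and tidy, but we wouldn't expect it to move the answer.

Next we follow the drug into the plaque assay, where it might suppress plaques and exaggerate the reduction. If countable wells need roughly a hundredfold to ten-thousandfold dilution, we carry over at most 100 to 1 nM. That is far below the micromolar exposure being tested. Carryover would matter only if yields were so low that we had to count nearly undiluted samples, and we would then see counts failing to scale with dilution.

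We should also ask how much drug stays available. Medium with 2% serum contains roughly 5 to 10 µM albumin, comparable to the montelukast, which binds it tightly. The free concentration will therefore be below 10 µM. But that is part of the conditions we set out to measure, so it limits transfer to other serum levels without biasing this comparison.

We should therefore expect the measured fold reduction to track the true effect of montelukast on 48-hour infectious yield, within normal assay error. It will combine any action on the virions with any action during infection, as a continuous-exposure benchmark should, and the parallel viability measurements will show whether cell loss contributes. For later comparisons, we keep the serum, inoculum and timing the same.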